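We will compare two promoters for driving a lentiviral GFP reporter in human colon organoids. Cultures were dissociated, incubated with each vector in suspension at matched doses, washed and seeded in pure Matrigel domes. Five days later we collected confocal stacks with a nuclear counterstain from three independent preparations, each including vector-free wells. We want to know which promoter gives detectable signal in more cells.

The analysis will treat reporter signal as the combined result of transduction and promoter activity, with no adjustment for the matrix.

Gel access would matter if vector had been added to the medium over set domes. Pure Matrigel then allows almost no transduction, and weak signal says little about a promoter. Such experiments call for Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, which largely removes the barrier. Our cells met the vector in suspension before embedding, so no set gel stood in its way. The usual comparison applies.

1. We will set the positivity threshold from the vector-free wells and apply it to both promoters.
2. We will divide GFP-positive cells by total nuclei, using the same imaging depths in every group.
3. We will report the fraction of positive organoids separately, because a positive organoid can contain unlabeled cells.
4. We will calculate the difference between promoters within each preparation and report the mean difference with its confidence interval, treating preparations as the independent replicates.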